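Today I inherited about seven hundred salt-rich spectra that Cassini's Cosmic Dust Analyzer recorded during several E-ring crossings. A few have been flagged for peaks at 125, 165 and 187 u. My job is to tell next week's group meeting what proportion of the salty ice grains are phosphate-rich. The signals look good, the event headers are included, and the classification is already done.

Before dividing, I need the trigger modes. Recordings started by Na⁺ omit that line, which can cost phosphate grains their salt-rich label while clusters preserve it for chlorides and carbonates. If my flagged events strongly favour impact triggering, I'll divide impact-triggered phosphate spectra by impact-triggered salt-rich spectra and attach an exact binomial interval. That denominator is probably about a third of my set, so using everything could leave me nearly threefold low. The evidence is sparse, so I'll also crop complete spectra just past Na⁺ and see which labels survive.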